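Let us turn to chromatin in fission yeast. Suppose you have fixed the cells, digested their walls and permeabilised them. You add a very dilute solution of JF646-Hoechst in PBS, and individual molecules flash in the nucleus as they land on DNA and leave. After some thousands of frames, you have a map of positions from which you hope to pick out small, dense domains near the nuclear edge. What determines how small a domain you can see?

One major limit is the photon count, because localisation error falls roughly as one over its square root. And the count depends on the liquid around the dye.

You may reason that PAINT gets its flashes from binding, so a thiol could only cause unwanted dark states. You are right that no switching buffer is needed. Nevertheless, rhodamine–Hoechst probes emit more photons per frame in Tris containing cysteamine, or MEA, than in PBS, and the flashes keep a similar length.

So try freshly made 100 mM Tris, 100 mM MEA and 10 mM NaCl, brought to pH 8.0 after mixing, without any oxygen scavenger. The gain is largest for JF503-Hoechst, so expect less from your dye.

Our knowledge here comes from fixed E. coli, and yeast needs its own check. Image the same nuclei in each solution, with three washes between and no change of settings. Look at photons per frame and nearest-neighbour precision before you merge anything. If both improve, with similar event lengths and a steady event rate, adopt the new buffer.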